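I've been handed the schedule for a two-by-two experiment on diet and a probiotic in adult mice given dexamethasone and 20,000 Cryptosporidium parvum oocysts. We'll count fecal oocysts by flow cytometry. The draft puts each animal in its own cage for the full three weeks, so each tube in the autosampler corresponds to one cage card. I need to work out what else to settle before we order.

The caging needs changing first. Living alone can cut the share of shedders from nearly all to a little over half, and lower output severalfold or far more. A cytometer can't recover oocysts that were never shed, and weak controls would obscure both treatment effects. I'll house marked mice in fours, randomize several cages to each combination, and analyze by cage. Ten minutes apart in clean beakers will give me individual samples. The size of this effect is poorly established, so I'll check shedding in pilot controls housed the same way.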